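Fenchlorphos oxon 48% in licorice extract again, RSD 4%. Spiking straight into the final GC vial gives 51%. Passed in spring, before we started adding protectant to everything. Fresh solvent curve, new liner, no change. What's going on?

The loss is in the measurement, and the protectant is the main suspect. The vial spike never went through extraction, so 48% against 51% implies about 94% actual recovery. The likely causes, in order, are:

1. Protectant and licorice together suppress the oxon. Although oxons often read high in matrix, fenchlorphos oxon and paraoxon-methyl can read low in herbal extracts against solvent standards, even with gulonolactone in both. The mechanism is uncertain.

2. The extracts get less effective protection. Sugar-based protectants can separate out in less polar solvents. Check for haze or droplets, and match the dose and final solvent.

3. The internal standard responds more strongly in licorice, lowering the ratio. If its area is roughly doubled, check for interference or use another.

To separate these, spike solvent and blank extract at the same level, each with and without protectant. Inject the unprotected pair first on a fresh liner, since protectant lingers, and compare raw areas. An oxon gap that opens with protectant points to the first two causes, while equal oxon areas point to the internal standard. Reinject the protected extract a few hours later beside a fresh one to check for breakdown in the vial.

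Then calibrate in blank licorice extract with protectant throughout, or measure this oxon in a separate protectant-free run. If you have no blank licorice, or lots differ, use standard addition at about one, two and three times the expected level. Confirm 70 to 120% recovery with an independent spike at the limit.

Meanwhile, hold and requantify lots reading above roughly half the limit, since they may exceed it. Review results since the change and revalidate the other analytes, as protectant can help some while hurting others.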